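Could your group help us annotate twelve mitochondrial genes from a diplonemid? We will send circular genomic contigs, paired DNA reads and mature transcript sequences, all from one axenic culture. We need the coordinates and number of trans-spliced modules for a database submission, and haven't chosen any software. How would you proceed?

You will be finding sources by sequence matching, which makes anything sufficiently changed look absent. Influenza primers validated on bird viruses can miss plentiful pig viruses, probably for that reason.

Here the change comes after transcription. Dense A-to-I and C-to-U editing often occupies diplonemid module ends, where it stops ordinary aligners. Your submission could then list parts of normal modules as missing mini-modules.

We would anchor the modules by standard alignment, then extend both neighbours of each gap into their genomic flanks. The extensions would be ungapped, allowing genomic A to appear as cDNA G and genomic C as cDNA T. After checking your DNA reads for variants, we would enlarge the modules that fit, and propose a new one only when neither flank fits and we find its source elsewhere.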